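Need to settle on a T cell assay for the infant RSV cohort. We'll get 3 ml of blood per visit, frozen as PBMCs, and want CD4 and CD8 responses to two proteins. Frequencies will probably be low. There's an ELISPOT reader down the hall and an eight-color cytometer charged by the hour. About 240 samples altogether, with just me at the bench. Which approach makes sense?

I'd use IFN-gamma ELISPOT, which is cheaper and often more sensitive than flow. One anti-CD8 Dynabead separation supplies both assays, because CD8 cells respond on the beads without added presenting cells. Use the unbound fraction for CD4, as bead-bound CD4 cells can respond poorly.

Plate each fraction at 500,000 starting PBMCs' worth per well. With overlapping 18-mers, titrate around 3.3 µg/ml per peptide for CD8 and 0.33 for CD4, whose counts may fall at the higher dose.

Sensitivity for weak responses is uncertain, so pilot ten samples against unseparated PBMCs, including some taken after infection. If IFN-gamma is too weak, try intracellular cytokine staining:

- Rest thawed cells overnight, then use 0.5 to 1 million each for DMSO and two overlapping 15-mer pools (1 µg/ml per peptide), and fewer for SEB.
- Stimulate for six hours with anti-CD28/CD49d and brefeldin A.
- Stain for viability, CD3, CD4, CD8, IFN-gamma, TNF, IL-2 and CD154, since IFN-gamma alone underestimates infant responses.
- Run about 16 samples per batch, keeping each infant's visits together, and budget roughly 50 cytometer hours.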